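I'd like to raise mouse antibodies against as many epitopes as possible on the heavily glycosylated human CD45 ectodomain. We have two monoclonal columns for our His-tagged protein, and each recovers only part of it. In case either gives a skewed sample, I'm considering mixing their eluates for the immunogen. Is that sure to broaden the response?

No. Mixing is a reasonable first thing to try, but an immunization benefit isn't established.

The danger with a single column is that it selects whole molecules and may underrepresent epitopes well away from its own. Such binding shifts occur in HIV-1 Env trimers, even among preparations that look native by microscopy. For CD45 they are a possibility to test. A mixture also can't restore molecules that both columns miss.

Pass half of a small harvest over each column, with matched elution and size exclusion. Using equal tag capture and replicate ELISA wells, titrate both column antibodies and others spread across the ectodomain. Either product could bind better at any site. Recheck discrepancies with a new harvest and surface plasmon resonance. To learn whether mixing actually broadens the response, you would need to compare epitope coverage in mice given mixed or unmixed protein at the same dose.

If the binding profiles agree, use the more economical column. If each favors different epitopes you need, prepare one mixed lot and try it, without counting on broader responses.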